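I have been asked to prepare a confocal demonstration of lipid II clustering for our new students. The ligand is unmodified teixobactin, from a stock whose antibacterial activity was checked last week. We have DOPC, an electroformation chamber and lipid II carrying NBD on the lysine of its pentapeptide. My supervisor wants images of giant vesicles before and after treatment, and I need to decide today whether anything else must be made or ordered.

The one reagent worth a second thought is the probe. A dye on the lysine can hide clustering when a ligand uses the pentapeptide stem, probably by disturbing binding or the assembly that follows. If I had such a ligand, or one whose contacts in membranes were unknown, I would want the dye at the far end of the undecaprenyl tail and a confirmation with native lipid II.

But this is teixobactin, which binds the pyrophosphate and first sugar and leaves the stem free in membranes. The lysine label is known to work with it, so the probe in our freezer is suitable.

I will electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose, then add them to teixobactin in 300 mM glucose on BSA-coated slides. We will excite at 488 nm and look for patches that untreated vesicles lack. I will tell the students that patches show lipid II gathering, without proving how the antibiotic kills. Nothing new needs synthesising, and I can book the microscope.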